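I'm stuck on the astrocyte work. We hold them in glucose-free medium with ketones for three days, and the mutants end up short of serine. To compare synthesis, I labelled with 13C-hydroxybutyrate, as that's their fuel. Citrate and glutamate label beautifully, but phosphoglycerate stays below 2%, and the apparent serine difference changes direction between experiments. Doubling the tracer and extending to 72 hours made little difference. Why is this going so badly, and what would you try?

The tracer is the problem. Hydroxybutyrate enters as acetyl-CoA, which labels citrate and glutamate readily but supplies no net carbon for serine. Label reaches phosphoglycerate only by exchange through oxaloacetate and PEP carboxykinase, so more tracer or time won't help much. With the precursor below 2%, your changing serine difference is probably noise.

I'd spike a little concentrated, uniformly labelled 13C glucose into the existing medium on day three and quench at 10 and 30 minutes. Glucose reaches phosphoglycerate quickly, and a defect built over days can survive minutes of exposure. Pilot the lowest dose that labels phosphoglycerate well. If its M+3 fraction is similar between genotypes, lower phosphoserine and serine labelling points to a downstream block. This shows how they route new glucose rather than their flux on ketones, and your defect might reverse quickly, so check unpulsed cultures for accumulated phosphoglycerate and depleted phosphoserine.

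For a glucose-free comparison, trace nitrogen, since new serine takes its amino group from glutamate. Replace glutamine with alpha-15N glutamine at the same concentration, use dialysed serum, and sample at about 1, 4, 8 and 24 hours. Compare the early rise in labelled serine, allowing for glutamate enrichment and serine pool size. A PHGDH inhibitor control will show how much reflects new synthesis. If glutamate labels poorly, try 15N leucine, whose nitrogen astrocytes readily transfer to it.

To find the carbon source, pilot uniformly labelled 13C glutamine, and pyruvate if your medium contains it. Proceed only if phosphoglycerate reaches roughly 10% or more.

If synthesis looks similar or minimal in both genotypes, the shortage could reflect uptake or consumption. A 13C serine pulse, following its disappearance from the medium and conversion to glycine, would test that. Save spent medium throughout, because astrocytes export serine and cell extracts alone can underestimate production.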